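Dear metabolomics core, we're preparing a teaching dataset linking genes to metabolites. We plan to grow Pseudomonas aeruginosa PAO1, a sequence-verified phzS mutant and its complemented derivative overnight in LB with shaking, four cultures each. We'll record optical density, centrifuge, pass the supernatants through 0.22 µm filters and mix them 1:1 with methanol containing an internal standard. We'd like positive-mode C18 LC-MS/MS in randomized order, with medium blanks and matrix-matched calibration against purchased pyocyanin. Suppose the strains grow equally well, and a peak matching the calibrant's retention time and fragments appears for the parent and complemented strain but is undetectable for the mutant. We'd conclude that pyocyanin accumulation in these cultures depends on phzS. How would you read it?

Your proposed result fits the known chemistry. PhzM methylates phenazine-1-carboxylic acid, and PhzS converts that intermediate to pyocyanin, so the mutant should lose the product. The question is whether anything else could produce the same pattern across the three strains.

The mutant may accumulate precursors and their reddish derivatives, which could in principle be confused with pyocyanin or suppress its ionization. However, the immediate precursors differ in mass from protonated pyocyanin at about m/z 211, and you are matching both retention time and fragments to a standard. Suppression strong enough to erase a normally abundant, readily ionized compound is implausible, and broad suppression would also affect the internal standard.

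Pyocyanin can switch redox state in dense cultures and can adsorb to some filters. The reduced form reoxidizes readily in air during handling, and filter losses should affect all strains similarly. Either could shift the measured concentrations, but neither is likely to remove the peak only from the mutant. Medium blanks address a contribution from LB, and carryover would tend to add a peak to the mutant samples.

On the biological side, equal growth argues against a simple density effect. A secondary mutation in quorum sensing could abolish pyocyanin in PAO1, as could an unintended effect on neighbouring genes, but restoring phzS would not be expected to rescue either. Complementation therefore makes the link to this gene persuasive, even if it does not restore exactly the parental level.

I would go ahead as planned and read the result as you do. With that pattern, I would be highly confident that pyocyanin accumulation in these cultures depends on phzS, with undetectable meaning below the assay's detection limit. Your wording is appropriately limited to the conditions tested, and the risk of misleading students seems low.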